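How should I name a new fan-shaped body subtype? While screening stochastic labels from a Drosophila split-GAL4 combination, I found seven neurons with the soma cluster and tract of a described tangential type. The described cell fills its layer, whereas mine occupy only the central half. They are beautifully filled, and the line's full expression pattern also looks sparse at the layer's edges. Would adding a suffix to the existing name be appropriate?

Leave it unnamed until you have confirmed the shape in another genotype. A split-GAL4 line can apparently shorten arbors, so these may be stunted examples of the described type. Good filling cannot demonstrate normal growth, and the full expression pattern comes from the same driver.

Measure arbor width relative to layer width, and see whether the ends follow counterstained boundaries. Then examine other known types in your line, including in crowded brains. If several are shorter than in other lines, suspect your combination.

Next, search an electron microscopy reconstruction or a line with two different hemidrivers, holding the reporter and protocol constant. Match on soma, tract and branches elsewhere. If the half-width form appears there, accept it. If the matching cells fill the layer, use that extent.

Without confirmation, report a putative form from seven cells and one line, possibly underestimated in width. Elaborate projections to different targets would make a better case for a subtype than shortness or rarity. The evidence for truncation is only qualitative and its prevalence is unknown, so your form could still be real.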